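A reactive step can act at unintended sites and produce convincing impostors. When RNA ends are captured for sequencing, an unblocked primer gives rise to false tags containing its own sequence, possibly because the copying enzyme treats the primer's end as an RNA end.

Similarly, when DNA repair fragments are amplified, some polymerases accept pieces that lack an adapter, probably by priming within them. The resulting reads imply cuts that never occurred. Both artifacts arise during preparation and escape ordinary cleanup.

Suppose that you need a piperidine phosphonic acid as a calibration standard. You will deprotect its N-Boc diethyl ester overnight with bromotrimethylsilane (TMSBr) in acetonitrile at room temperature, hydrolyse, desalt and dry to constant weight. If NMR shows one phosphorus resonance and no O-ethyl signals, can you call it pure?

Those tests watch only the intended reaction site. The unmasked amine, like the unblocked primer, is a second one, and ethyl bromide from the esters can reach it. N-ethyl product could pass both tests, leaving your standard weak and your unknowns overestimated. Neither room temperature nor the absence of base reliably prevents this alkylation, so pilot the following.

1. Combine the substrate with 3-mercaptopropyl silica and triethylamine, using three to four equivalents of thiol and six of base.
2. Add about five equivalents of TMSBr at 0 °C and stir at room temperature to completion.
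3. Filter, evaporate, hydrolyse and remove triethylammonium, which mimics N-ethyl signals.
4. Check for an extra 28 mass units and an ethyl methylene near 3.2 ppm.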